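When does agreement mislead?

A genetic line used to label fly neurons can apparently shorten their branches, possibly through toxicity. Brain after brain then shows a stunted cell, and its normal reach is underestimated until an independent line is examined.

Fluorescent beacons that bind an engineered RNA in living cells can raise its abundance, probably by stabilising it. A second counting method agrees, since it counts the same enlarged pool. In both cases, observation alters every specimen.

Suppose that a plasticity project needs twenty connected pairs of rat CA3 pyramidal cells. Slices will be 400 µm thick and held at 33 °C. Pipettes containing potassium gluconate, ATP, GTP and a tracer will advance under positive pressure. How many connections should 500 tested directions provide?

Here too, the tool touches living targets before any reading exists, so repetition will reproduce whatever it changes. Escaping pipette fluid corresponds to the driver or beacon, and transmission to branch length or RNA level. Errors can run either way; this one appears to run low, and could make the project seem impossible.

Expect perhaps five connections or fewer. Standard patching can detect 1% or less, against 4–5% with nucleotide-free pipettes or voltage imaging, possibly because spilled ATP and GTP suppress transmission. The size is uncertain, so interleave standard and ATP/GTP-free solutions in separate slices, about 500 directions each, before blaming sparse wiring or cut axons. Monitor rundown, which could distort the plasticity measurements.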